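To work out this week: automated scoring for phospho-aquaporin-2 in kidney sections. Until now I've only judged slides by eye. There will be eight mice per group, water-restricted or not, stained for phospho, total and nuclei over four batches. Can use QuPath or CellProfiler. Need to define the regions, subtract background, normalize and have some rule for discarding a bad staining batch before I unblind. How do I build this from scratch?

I'll use QuPath, since it handles whole sections well, and score phospho relative to total AQP2 in collecting ducts, with one value per mouse per region.

1. I'll have someone code the slides and put two mice from each group in every batch. Each batch also gets serial sections from one reference kidney rich in the phosphosite (water-restricted, or well hydrated for Ser261) and a no-primary control.
2. Exposures stay fixed, with flat-field correction and no saturation in the brightest reference.
3. I'll outline cortex, outer medulla and inner medulla with phospho hidden, excluding folds and edges. A pixel classifier on total AQP2, at about 0.5 µm per pixel, then defines the duct epithelium. It needs training on dim and bright ducts, and checking against about ten hand-drawn fields.
4. For background, I'll subtract each channel's median in nearby AQP2-negative tubules, since empty glass misses kidney autofluorescence.
5. I'll divide mean corrected phospho by mean corrected total within the mask, aiming for at least 30 ducts per region. Both also get reported separately, because water restriction raises total AQP2 and can flatten the ratio.
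6. A batch fails if its reference is under three times the no-primary signal, or over about 30% from the four-batch median in either channel. Poor overlap with total won't itself fail a batch, since the phosphorylated fraction can sit apart from most of the protein. I'll tune these starting limits on pilot slides, then freeze them. Failed batches get restained whole, so I need spare sections.
7. I'll analyze log ratios with group and batch as factors and eight mice per group, choosing the primary region before unblinding. The batch term handles normalization, leaving the reference for quality control.

The phosphosite matters, as Ser256 may change little, Ser269 should rise and Ser261 usually falls. Scoring the luminal 1 to 2 µm and the cell interior separately makes a useful second readout if resolution allows, since Ser269 staining is mainly apical and Ser261 mainly internal. CellProfiler would be better only if I end up with separate fields instead of scans.

This week's job is to script it on three spare slides and check the overlays against my eye.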